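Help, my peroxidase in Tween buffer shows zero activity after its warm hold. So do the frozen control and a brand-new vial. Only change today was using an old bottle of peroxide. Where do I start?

Start with fresh peroxide. It decomposes in storage, and with even a new vial of enzyme reading zero, the old bottle is by far the likeliest culprit. Keep your held samples cold, as they may be perfectly good.

1. Run the frozen control with old and fresh peroxide side by side, plus a blank without enzyme. Dilute the peroxide just before use. Colour with only the fresh bottle settles it.

2. If both fail, check the dilution, since bottles commonly come as 3% or 30%. A 30% stock is about 9.8 M, and most assays use roughly 0.1 to 1 mM final. A large excess inactivates the enzyme.

3. If the concentration is right, remake the chromogen and buffer, making sure there's no azide, which inhibits peroxidase. Ready-made TMB substrate makes a handy independent check, because horseradish peroxidase should turn it blue within moments.

4. If you see colour but read zero, check the wavelength and blank subtraction.

If you can't get another bottle today, dilute the old one to a nominal 10 mM and read it at 240 nm in a 1 cm quartz cuvette. It should give about 0.44.

Once the control works, reassay the held samples alongside it. Repeat the hold only if they stayed warm longer than planned.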